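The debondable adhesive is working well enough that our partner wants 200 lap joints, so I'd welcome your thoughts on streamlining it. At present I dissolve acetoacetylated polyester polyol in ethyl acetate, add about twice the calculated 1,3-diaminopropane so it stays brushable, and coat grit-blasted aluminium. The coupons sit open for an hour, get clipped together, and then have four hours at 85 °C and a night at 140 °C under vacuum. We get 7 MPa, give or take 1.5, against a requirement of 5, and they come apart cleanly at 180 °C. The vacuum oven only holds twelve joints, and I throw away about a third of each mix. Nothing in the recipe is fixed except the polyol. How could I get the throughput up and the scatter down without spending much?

I'd turn it into a film adhesive, since a network that debonds at 180 °C should also bond hot. Your overnight vacuum step is probably mostly removing excess diamine, solvent and water through a narrow bondline, and the resulting voids and uneven cure would explain the scatter.

Cut the diamine to 1.1 to 1.2 amines per acetoacetate. Don't rely on baking out an excess, even from thin film, because singly attached 1,3-diaminopropane can probably close into a six-membered aminal that stays behind without crosslinking. Dilute further, and pour immediately onto PTFE so early gelation doesn't matter. Dry it, cure it open at 85 °C, give all the film one shared vacuum bake, and press it to about 0.2 mm. Cut pieces to fit, clamp them between freshly blasted, degreased coupons, and start with 30 to 60 minutes at 160 °C in an ordinary oven. Offcuts can be pressed again.

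Compare ten such joints with ten current ones, including debonding, because less free amine slows exchange. Bare metal on the fracture faces suggests poor wetting, so raise the pressure or prime with dilute adhesive.

If film won't reach 5 MPa reliably, keep brushing at about 1.2 amines per acetoacetate, mixing small portions from two stock solutions as needed. Dry the coupons open at 60 °C, clamp, and try two hours at 140 °C without vacuum. If you need excess for brushability, try a longer ether diamine, which avoids that ring, but keep the vacuum bake and recheck strength and debonding.

Either way, use a simple overlap jig, identical clips and 0.15 mm wire spacers. Consistent bondline thickness is usually the cheapest way to reduce scatter.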